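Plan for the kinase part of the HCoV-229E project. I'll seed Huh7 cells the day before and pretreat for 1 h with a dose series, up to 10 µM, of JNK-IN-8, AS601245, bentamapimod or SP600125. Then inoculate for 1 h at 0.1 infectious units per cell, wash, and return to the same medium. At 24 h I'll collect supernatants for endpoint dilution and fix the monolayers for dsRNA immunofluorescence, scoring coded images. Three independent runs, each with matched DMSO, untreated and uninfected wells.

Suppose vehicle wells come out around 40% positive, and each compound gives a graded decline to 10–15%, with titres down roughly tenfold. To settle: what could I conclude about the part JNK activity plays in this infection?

I'm borrowing logic from kinase pharmacology, where inhibitors are characterised on purified enzymes and short signalling responses. It assumes that the compound is selective and the cell otherwise healthy. Do those assumptions hold for infected Huh7 cells over 24 hours?

Toxicity comes to mind first, since sick cells make less virus. But my dsRNA score is a fraction of the cells present, so cell loss alone wouldn't lower it unless infected cells were lost preferentially. Explaining a three- to fourfold fall, plus tenfold lower titres, would take substantial injury from all four compounds. Huh7 cells are fairly robust, and I'd expect mostly modest growth slowing at these doses over one day. Serious injury should also show as sparse monolayers or condensed nuclei in my images, and a parallel viability plate would cover subtler damage.

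Selectivity is less secure. SP600125 hits many kinases, and AS601245 and bentamapimod are chemical relatives, so I have roughly three independent scaffolds. Still, those include covalent, considerably more selective JNK-IN-8. For off-target effects to explain everything, different scaffolds would need to share another relevant target or coincidentally give similar graded responses. Their common intended target is the likelier explanation.

With intact monolayers, I'd conclude that JNK activity supports efficient HCoV-229E infection and infectious virus production in Huh7 cells. I couldn't call it essential, since infection persists, or identify the isoform or substrate. Nor could I name the step, because drug is present throughout and 24 hours at this inoculum allows secondary spread, so effects on entry, RNA synthesis or release could all give this pattern.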